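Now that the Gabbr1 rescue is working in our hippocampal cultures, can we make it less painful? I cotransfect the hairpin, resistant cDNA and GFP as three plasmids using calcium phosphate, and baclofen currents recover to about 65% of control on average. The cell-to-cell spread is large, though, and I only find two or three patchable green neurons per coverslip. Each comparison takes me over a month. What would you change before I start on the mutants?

I'd move to a single lentiviral vector carrying the hairpin, GFP and resistant cDNA. Low transfection efficiency is costing you cells, and variable plasmid ratios probably explain much of the spread.

1. Use a U6 hairpin with synapsin-driven GFP-P2A-Gabbr1, which leaves the receptor's C terminus untouched. Keep your current isoform and add unique sites for swapping in mutants.
2. Concentrate the virus, since the large insert lowers titre. Infect at DIV 4 to 7, aim for 50 to 80% green neurons, and record 7 to 10 days later.
3. Validate wild type against control and hairpin-only viruses first. Match titres, and check surface expression for each mutant, since poor trafficking can mimic lost signalling.
4. Interleave conditions blind across at least three cultures, and normalise current density to sister controls. For GIRK currents, raising external potassium to about 25 mM gives larger, easier inward responses.

Make one large batch of each virus and freeze single-use aliquots. Don't chase 100% recovery, as a consistent 65% is a usable baseline.

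If titres disappoint, use one virus for the hairpin and GFP and another for the cDNA and a red marker. If virus isn't an option, nucleofect the single plasmid at plating, which gives far more green neurons, although knockdown then spans their development.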